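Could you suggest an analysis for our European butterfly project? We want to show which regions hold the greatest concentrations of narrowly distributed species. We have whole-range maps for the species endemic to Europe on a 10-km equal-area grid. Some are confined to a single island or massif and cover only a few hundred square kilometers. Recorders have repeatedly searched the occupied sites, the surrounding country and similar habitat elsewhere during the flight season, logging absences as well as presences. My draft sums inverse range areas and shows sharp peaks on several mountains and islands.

Keep the plain inverse-area weights in your draft. What settles this is that your recorders searched beyond the occupied sites and logged absences, so the small ranges have been measured.

I would advise differently if many species were represented only by buffers around one or two chance captures. Their areas would then usually be too small, their weights too large, and the map dotted with peaks wherever someone had collected. That is when it pays to add a constant of tens of thousands of square kilometers to every area. In your data, it would make a butterfly confined to 300 km² count almost the same as one occupying 3,000 km², and could erase the very centers you want to show.

Here is how I would proceed.

1. Reconcile the names to one checklist, so that no species is counted twice under synonyms.

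2. Calculate each species' area A from its whole range. Treat coastal cells consistently, since this affects the island species.

3. Assign w = 1/A to every species, and sum the weights of those present in each cell.

4. Rank the cells and outline centers using a threshold fixed beforehand, such as the top 10% of land area. Showing the top 5% as well will help readers see the cores.

5. List the species contributing most to each center, and put a simple species count map alongside. This distinguishes places with many moderately restricted butterflies from places with one or two extremely local ones.

6. In the methods, state the grid size, the threshold, the restriction to European endemics and the survey evidence for the range limits.

Report the sharp mountain and island peaks as centers of endemism. With boundaries this well established, their small size and isolation are no reason to discount them.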